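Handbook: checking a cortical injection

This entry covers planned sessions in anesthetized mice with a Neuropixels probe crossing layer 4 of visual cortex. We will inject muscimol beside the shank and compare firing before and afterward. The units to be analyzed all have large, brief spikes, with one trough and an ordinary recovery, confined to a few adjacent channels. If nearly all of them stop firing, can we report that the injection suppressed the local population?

Yes. Near silence in this group means that the injection worked.

Muscimol results need more care when the units might be incoming thalamic axons, which have small, multipeaked waveforms spread along the probe. In anesthetized mouse visual cortex, a large dose can remove about four fifths of their average firing, so a steep decline can get them mistaken for cortical cells. Labs differ on that effect, and anyone studying those axons should check it in their own preparation. The large, compact spikes specified here are ordinary somatic waveforms, and muscimol nearly silences such units as a group. Follow the standard procedure.

1. Fix the unit list using baseline waveforms and the usual sorting quality controls. Choosing units beforehand keeps their response to the drug from influencing which ones you count.

2. Record baseline activity, ideally including a vehicle injection. This provides reference rates and shows whether adding fluid disturbs the recording. Keep the anesthesia and visual stimuli consistent so that later rates are comparable.

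3. Inject 100 nL of 2.5 mM muscimol into the cortex next to the probe. Close placement helps the drug reach the cells you are measuring.

4. Wait about 5 minutes and measure firing again. Repeat the injection if the population remains active, since the dose or spread may have been insufficient.

5. Divide the group's mean rate after injection by its baseline mean, and plot the individual rates by depth. The ratio summarizes suppression, while the plot reveals any stretch of cortex that the drug missed. An occasional surviving spike does not overturn the group result.

6. Report the depths over which firing nearly stopped, because the recording supports the claim over that range. No thalamic injection is needed for this purpose. Log the local population as suppressed and continue the session.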